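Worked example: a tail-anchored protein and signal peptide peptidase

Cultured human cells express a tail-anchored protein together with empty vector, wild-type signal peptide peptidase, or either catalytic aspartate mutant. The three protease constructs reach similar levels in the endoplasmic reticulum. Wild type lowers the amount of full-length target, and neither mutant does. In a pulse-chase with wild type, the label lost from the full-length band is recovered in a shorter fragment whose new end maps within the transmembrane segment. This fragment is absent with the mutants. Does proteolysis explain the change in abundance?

Aspartate mutants can mislead when a protease binds and protects a partner without cutting it, because the same residues may support both binding and catalysis. Such cases, typically involving a rise in intact protein, call for binding measurements and an inactive mutant that keeps both aspartates.

Here, however, the missing protein is accounted for by a product cut within the membrane. There is no protected, uncleaved pool to explain, so the usual comparison is sufficient. Quantify both bands across independent replicates and conclude that the protease lowers the target by cleaving it.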